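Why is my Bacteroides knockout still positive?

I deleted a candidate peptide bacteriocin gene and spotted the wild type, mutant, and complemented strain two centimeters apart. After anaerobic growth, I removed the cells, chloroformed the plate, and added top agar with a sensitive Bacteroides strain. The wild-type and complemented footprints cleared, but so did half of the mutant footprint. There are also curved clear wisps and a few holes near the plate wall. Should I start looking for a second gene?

First put the mutant on a plate by itself. Its clearing may have been borrowed from a neighbor. Some Bacteroides peptides diffuse badly yet appear to travel with the top agar as it spreads, producing just such wisps and outlying holes. Those can reflect true activity without revealing which strain supplied it.

Prepare separate plates for all three strains, plus one without a producer. Moving the spots farther apart is unreliable because no safe separation has been established. Circle the footprints before removing cells, keep swirling to a minimum, and draw an arrow for each pour. Score cleared footprints, attached streaks, and outlying holes individually as present or absent.

If the wild type and complement repeatedly inhibit, in whatever shape, and the lone mutant does not, your gene accounts for the activity. Consider a second inhibitor if the mutant still inhibits alone while the control lawn stays intact.

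The evidence for movement during pouring is thin, so vary the direction between replicates and see whether the wisps follow your arrows.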